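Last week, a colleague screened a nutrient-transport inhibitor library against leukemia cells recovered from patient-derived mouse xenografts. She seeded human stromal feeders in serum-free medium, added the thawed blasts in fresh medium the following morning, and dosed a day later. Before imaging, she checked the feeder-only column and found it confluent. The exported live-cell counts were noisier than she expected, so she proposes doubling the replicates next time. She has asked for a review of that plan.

Extra replicates will not help if the feeders are peeling. Blasts in fresh medium can cause this while feeder-only wells stay perfect, so she should examine coculture images for holes and unsegmentable clumps, and repeat badly affected screens. She should routinely condition screening medium on separate feeder dishes for three days, centrifuge it, and immediately resuspend the blasts in the undiluted supernatant. Added to the existing medium, this should make up one third of the final volume. The benefit is uncertain for xenograft cells, so she should compare both media, checking that intact layers yield equivalent drug responses.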